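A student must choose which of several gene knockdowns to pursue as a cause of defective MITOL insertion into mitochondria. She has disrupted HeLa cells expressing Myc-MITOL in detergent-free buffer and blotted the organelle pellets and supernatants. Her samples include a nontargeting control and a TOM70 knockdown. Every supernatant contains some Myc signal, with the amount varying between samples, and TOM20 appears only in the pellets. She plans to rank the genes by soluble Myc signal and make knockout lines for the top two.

**Question 1. Can she choose the genes from these blots?**

She cannot do so safely. Soluble MITOL may never have been inserted, or it may have left the membrane during preparation. Its four transmembrane segments do not prevent substantial loss of the overexpressed, tagged protein, and TOM20 need not leave with it. Since the loss has no known fixed ratio, her ranking could reflect handling as well as insertion. The ATPase p97/VCP may be responsible by continuing to extract MITOL from broken cells' mitochondria, which protease inhibitors would not prevent.

**Question 2. How should she obtain better numbers?**

She should split each sample and lyse one portion with the p97 inhibitor NMS-873 in the buffer, trying 10 µM first, and the other with vehicle. Dosing the living cells would disturb real relocation. Both portions should be handled rapidly on ice.

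Once nuclei are removed, a 3,000 × g spin yields mitochondria with some peroxisomes. Spinning that supernatant at 100,000 × g yields a peroxisome-rich pellet, which should be almost free of mitochondria, and a final supernatant. She should blot the same cell equivalents of each fraction and the input for Myc, with TOM20, PMP70 and LDH marking mitochondria, peroxisomes and cytosol.

The fractions together should account for the input. Her soluble score is the final supernatant divided by all three fractions. The second pellet divided by the two pellets separately tracks any shift toward peroxisomes.

**Question 3. What would justify making a knockout?**

A good candidate raises the soluble score above the nontargeting control with inhibitor present and also disperses MITOL in images of intact cells, ideally with an endogenous tag. TOM70 depletion is a useful reference because it can cause real dispersal.

Signal that shrinks with inhibitor probably arose after lysis. Signal that persists is not automatically real, because the drug's independent benefit remains unproven. She should titrate it and check whether longer waits before spinning increase the score.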